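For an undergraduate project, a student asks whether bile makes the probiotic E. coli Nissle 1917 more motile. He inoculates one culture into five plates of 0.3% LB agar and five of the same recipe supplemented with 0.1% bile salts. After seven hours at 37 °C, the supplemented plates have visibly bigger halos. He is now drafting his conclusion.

**Why might "bile increases motility" be wrong?**

Even this little bile can weaken 0.3% agar, enlarging halos without changing the cells. Evidence is limited, so he should compare bead sinking on uninoculated plates.

**How can he give both groups the same gel?**

He should expose one culture to bile during growth, gently wash both, inoculate bile-free plates at once and read them early.

**Would equal halos settle the matter?**

No, because the response might disappear once bile is gone. His strongest test is to film cells maintained in broth with or without bile and compare speeds and motile fractions.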